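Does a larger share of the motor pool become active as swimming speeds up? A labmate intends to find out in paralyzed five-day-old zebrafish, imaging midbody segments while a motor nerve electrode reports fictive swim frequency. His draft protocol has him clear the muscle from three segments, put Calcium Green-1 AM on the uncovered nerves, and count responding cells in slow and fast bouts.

The recording design is sensible, but clearing muscle makes every fish a demanding operation that the labeling does not need. At five days, most midbody motor neurons take up AM dye when only the overlying skin is gone.

He should dissolve 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO and dilute that fiftyfold. After anesthetizing a larva and skinning its midbody on the left and right, he should soak it for one hour and rinse it well in zebrafish Ringer's. With the fish paralyzed and the anesthetic gone, Calcium Green-1 shows swim-related signals at 20 Hz.

Since he wants a share of the pool, coverage matters. Rhod-2 AM applied this way fills about 85% of genetically marked motor neurons, and around one dyed cell in twenty is unmarked. Calcium Green-1 has not been shown to match that, so he should express recruitment as a fraction of labeled cells. I would approve the protocol with skin removal replacing the muscle dissection.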